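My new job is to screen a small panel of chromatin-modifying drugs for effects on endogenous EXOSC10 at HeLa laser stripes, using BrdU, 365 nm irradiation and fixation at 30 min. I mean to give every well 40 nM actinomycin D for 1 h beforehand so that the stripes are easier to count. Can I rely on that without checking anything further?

Yes, in this system it moves EXOSC10 from nucleoli to nucleoplasm and makes otherwise hard-to-image stripes more prominent. I will keep to the low dose, since blocking RNA polymerase II reduces recruitment.

What I cannot assume is that my microscope needs it, or that it adds no damage. One vehicle dish and one pretreated dish, imaged alike for EXOSC10 and γH2AX, will check both points. If vehicle stripes are indistinct and the drug improves them with γH2AX no higher, I will pretreat the whole panel, controls included.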